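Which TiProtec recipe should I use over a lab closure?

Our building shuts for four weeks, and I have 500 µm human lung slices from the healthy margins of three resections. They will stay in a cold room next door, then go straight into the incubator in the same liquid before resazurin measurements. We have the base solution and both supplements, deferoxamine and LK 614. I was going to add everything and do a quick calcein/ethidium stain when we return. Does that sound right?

Skip both supplements. They chelate iron, and after four cold weeks and rewarming in that liquid, they can leave lung slices with about a tenth of their fresh metabolic activity, whereas you can expect about half without them. Your stain would look similar either way, since membranes stay intact, and a metabolic check at two weeks would come too early to warn you.

This advice rests on limited evidence, so store a few donor-matched slices with supplements too. After the full four weeks and rewarming, compare blank-corrected resazurin signals as percentages of each donor's fresh value.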